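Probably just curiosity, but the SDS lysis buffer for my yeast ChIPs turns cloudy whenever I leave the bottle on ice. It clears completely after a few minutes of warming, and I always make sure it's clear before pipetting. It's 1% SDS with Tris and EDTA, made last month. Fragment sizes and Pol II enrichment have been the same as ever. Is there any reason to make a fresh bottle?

No, your bottle is fine. SDS is poorly soluble in the cold, so a 1% solution normally turns cloudy on ice and redissolves on warming. Repeating that cycle does it no harm, and a month is well within the life of this buffer. Your unchanged fragment sizes and Pol II enrichment confirm that it's working.

Clearing it before pipetting is the right habit, since settled crystals would make the SDS concentration uneven. To save the wait, store the bottle at room temperature and add protease inhibitors to a working aliquot just before use. If lysates also cloud on ice, warm them just enough to clear before sonicating or spinning, so that they shear evenly and you don't pellet chromatin with the SDS.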